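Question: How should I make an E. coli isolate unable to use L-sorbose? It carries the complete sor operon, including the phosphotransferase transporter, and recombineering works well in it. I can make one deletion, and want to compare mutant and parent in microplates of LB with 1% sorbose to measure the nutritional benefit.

Best answer: You get one cut, and growth won't reveal any detour around it. Anything with a backup looks unimportant when removed alone. Nematodes, for instance, can still learn odours with one relevant neuron type silenced, probably because other neurons compensate.

Your replaceable step is uptake. Cells lacking the transporter genes sorAM can still grow on sorbose, probably via other phosphotransferase systems, so that mutant could hide the benefit.

Delete sorE in frame instead. It encodes sorbose-1-phosphate reductase, and losing it abolishes that growth. Confirm this in your isolate with washed cells on sorbose alone for 72 hours. Then compare LB with and without sorbose. If the sugar inhibits your mutant, try lower concentrations, or report lost nutrition and sensitivity combined.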